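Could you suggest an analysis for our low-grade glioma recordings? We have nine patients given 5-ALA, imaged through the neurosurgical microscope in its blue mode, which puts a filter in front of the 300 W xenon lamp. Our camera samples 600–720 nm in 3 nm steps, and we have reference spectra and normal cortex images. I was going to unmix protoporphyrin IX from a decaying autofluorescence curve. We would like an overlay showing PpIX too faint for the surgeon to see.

Replace the decaying curve with a line free to tilt either way. Your filter can leak lamp light whose reflection rises toward 720 nm and outweighs autofluorescence. Forcing decay widens uncertainties and probably underestimates faint PpIX.

Fit nonnegative PpIX and photoproduct amplitudes plus b₀ + b₁(λ − 660)/60, with both b terms unconstrained. From s²(AᵀA)⁻¹, where s² is residual variance and A the design matrix, compute each pixel's 99.99% half-width h for PpIX amplitude a. Show pixels only where a > h, at opacity 1 − h/a. The line is not proven optimal, so check your normal cortex residuals.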